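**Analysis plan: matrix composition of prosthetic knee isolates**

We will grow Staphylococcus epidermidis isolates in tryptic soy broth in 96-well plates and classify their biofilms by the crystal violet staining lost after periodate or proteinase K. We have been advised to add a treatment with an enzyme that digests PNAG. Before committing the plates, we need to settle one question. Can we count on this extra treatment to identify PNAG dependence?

Yes. Dispersin B cleaves PNAG, and it detaches PNAG-dependent biofilms that periodate leaves in place. Without it, an isolate needing both PNAG and protein could be entered as protein-only, even on a plate whose positive control worked.

Washed wells will receive 200 µl of dispersin B at 20 µg/ml in Tris for 30 minutes at 30°C. Parallel wells will receive 100 µg/ml proteinase K or 10 mM periodate for two hours at 37°C. Each arm will have its own buffer wells, which must stain well above background. ATCC 35984 and a PNAG-independent strain will serve as controls. A response is defined as removal exceeding replicate variation.

Periodate resistance appears in some laboratories and is absent in others, so we will tabulate agreement between periodate and dispersin B for every isolate. Periodate will be accepted for later use only where both produce a response.

Isolates unresponsive to dispersin B will receive no PNAG assignment. Responders will be classified as PNAG-dependent regardless of periodate, and as mixed if they also respond to proteinase K.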